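Dear colleague,

Half an hour on the bench can change which diluent wins a platelet test. In rested, citrated blood, saline with calcium gives more clumping in response to the activator TRAP than plain saline does. In freshly drawn blood, plain saline apparently leads. The cause is unknown, but evidently a ranking can depend on something held equal for every sample. That brings me to your project.

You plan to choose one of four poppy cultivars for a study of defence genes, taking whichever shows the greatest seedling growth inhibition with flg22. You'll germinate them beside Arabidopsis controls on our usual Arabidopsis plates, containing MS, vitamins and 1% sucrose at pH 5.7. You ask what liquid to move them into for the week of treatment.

That choice fixes one condition for all the contestants, and any that respond poorly under it will be undervalued. Your cultivars correspond to the diluents and your liquid to the delay, though only in logic. Carry the plate recipe forward, and you might reject perfectly responsive plants.

For poppy, the limited evidence points to sugar: 1% sucrose can obscure inhibition even while Arabidopsis responds, perhaps because it offsets what defence costs. Whereas the blood can simply be rested, you need a different recipe.

Keep your germination plates, but transfer into 500 µL of liquid MS with vitamins and no sucrose, plus 5 µM flg22 or water. Weigh at least eight seedlings per treatment and repeat independently. Include an otherwise identical 1% sucrose set in your pilot, and don't put a weak response down to the cultivar until you have compared the two.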